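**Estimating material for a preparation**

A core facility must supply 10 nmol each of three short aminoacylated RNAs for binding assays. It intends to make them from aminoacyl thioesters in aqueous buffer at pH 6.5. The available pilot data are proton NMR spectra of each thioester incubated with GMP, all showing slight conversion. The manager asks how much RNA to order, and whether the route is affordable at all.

The order is calculated as follows:

RNA required = product required / (terminal yield × fractional recovery).

The GMP conversion should not be entered as the terminal yield. A 5′-phosphate monoester greatly reduces the diol's reactivity, apparently by raising its pKa. An RNA terminus is joined through a less highly charged phosphodiester and behaves more like a nucleoside. The pilot figures could thus inflate the order or make a workable route appear unaffordable. Obtain a new estimate in five steps.

1. **Replace the acceptor.** Use an unprotected, unphosphorylated nucleoside such as adenosine, whose 5′-hydroxyl competes negligibly. Combine about 20 mM with 200 mM free-amine thioester in 0.5–1 M MES, pH 6.5, at room temperature. Deal with poor solubility by lowering the nucleoside to 2 mM, since returning to a nucleotide restores the bias.

2. **Measure conversion.** Monitor by proton NMR for 24 hours or longer. Express the combined H1′ areas of the 2′-, 3′- and bis-esters as a fraction of all nucleoside H1′ areas. A simple alanine thioester should give around 20–25%. Avoid accelerating the reaction at pH 8–9, where yield, selectivity and ester lifetime suffer.

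3. **Check the model.** The 2′-deoxy and 2′,3′-dideoxy analogues should be nearly inert. Findings are not uniform across laboratories, so also run the matching 5′-monophosphate to establish the suppression locally.

4. **Move to RNA.** Test promising donors on a little labelled oligonucleotide annealed to its complement. Pairing suppresses internal 2′-acylation, which would otherwise be counted as terminal product.

5. **Protect the product during analysis.** Use cold denaturing gels near pH 5. A control duplex with a 3′-phosphate on the labelled strand should give almost nothing.

Use the nucleoside yield for a provisional budget and the duplex yield for the purchase, because overhangs and folding can alter conversion. For illustration, a terminal yield of one fifth with half recovered would call for 100 nmol of each RNA, plus its complement.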